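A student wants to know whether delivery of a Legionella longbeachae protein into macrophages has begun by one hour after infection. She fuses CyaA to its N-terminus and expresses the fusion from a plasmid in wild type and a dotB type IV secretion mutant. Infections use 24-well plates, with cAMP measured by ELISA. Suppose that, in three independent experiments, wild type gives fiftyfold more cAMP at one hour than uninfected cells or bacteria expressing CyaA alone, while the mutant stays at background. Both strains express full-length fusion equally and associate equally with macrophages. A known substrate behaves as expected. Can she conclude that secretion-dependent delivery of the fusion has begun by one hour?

The ELISA registers cAMP in an extract of the whole well, without saying which enzyme made it or where. CyaA needs calmodulin for substantial activity, and bacteria lack it, so the natural reading is that the fusion reached the macrophage cytosol. I need to see whether anything else could give a fiftyfold rise.

The macrophages could make the cAMP themselves, perhaps in response to other effectors. The dotB mutant wouldn't exclude that, since it delivers none of them. But bacteria expressing CyaA alone, which I take to be the usual wild-type control, deliver those same effectors, and the rise is fiftyfold above them too.

Could the fusion meet calmodulin without being secreted? Bacteria might break open during infection, or release enzyme during extraction. The mutant carries just as much full-length fusion and stays at background, which argues against both. Wild type does occupy a different vacuole, so I could imagine leakage peculiar to secretion-competent bacteria, but that should release CyaA alone as well. The usual acid or heat extraction also stops the enzyme.

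Then I should ask whether the mutant's silence could mean something other than failed secretion. Poor expression, degradation and reduced contact would each give it, and she has excluded all three. Differences in intracellular replication have had almost no time to develop in an hour. The known substrate shows that the assay behaves properly, and three independent experiments with an effect this large make well-to-well variation an implausible explanation.

As for timing, cAMP accumulated by one hour must come from enzyme that arrived by then. She doesn't need a time course, because she isn't claiming when delivery started or peaked. Her claim also concerns the fusion, so plasmid expression differing from native levels doesn't undermine it.

I see no appreciable risk of a false positive left. She can conclude that secretion-dependent delivery of the fusion has begun by one hour.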